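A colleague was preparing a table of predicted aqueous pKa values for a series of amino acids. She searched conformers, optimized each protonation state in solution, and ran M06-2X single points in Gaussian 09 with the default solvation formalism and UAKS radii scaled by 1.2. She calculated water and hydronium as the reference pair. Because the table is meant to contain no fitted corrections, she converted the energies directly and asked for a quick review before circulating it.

The geometries and the choice of reference are sensible, but the single points should be repeated. Her default was IEF-PCM, which can overshoot pKa by around two units with this cavity. Anions and zwitterions spill electron density through the cavity wall, and the treatment of that density matters. The older D-PCM, with explicit compensation for the escaped charge, appears to remove upward bias. She can expect a modest improvement of about half a unit to a unit in overall error.

She should retain the lowest solution conformers and their thermal corrections, for which IEF-PCM/6-31+G* is adequate. The new route is `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, followed in the extra PCM input by `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. That last keyword is essential, because merely switching to D-PCM forfeits the gain. Each log should show the compensation along with cavitation, dispersion and repulsion terms.

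Water and hydronium need the same rerun. Replacing their solvation energies with measured ones could upset the cancellation of errors. She should also resist enlarging the basis or tightening the cavity, since empirical radii probably work best near their calibration conditions.

After adding thermal corrections, she can obtain pKa = ΔG/1.364 − 1.74 for HA + H2O → A⁻ + H3O⁺, using kcal/mol, 298 K and 1 M for every species.

Two checks belong with the table. Water autoionization, converted by pKw = ΔG/1.364 − 3.48, should land near 15–16, a little above the true 14. Signed errors for known compounds, sorted by group, will then reveal any remaining offset. Backbone carboxyls are usually good to about one unit, amines to two and side chains to three, with arginine and tyrosine often several units high.

That second check matters because the settings were selected and assessed on the same compound family. Should she later allow a fitted offset, her original solvent model could serve just as well.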